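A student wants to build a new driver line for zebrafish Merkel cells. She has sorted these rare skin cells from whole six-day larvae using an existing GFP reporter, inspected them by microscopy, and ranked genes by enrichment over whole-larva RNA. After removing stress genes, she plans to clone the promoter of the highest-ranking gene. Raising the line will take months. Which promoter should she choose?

Abundant, organ-exclusive transcripts from a few co-sorted cells can outrank true markers when the reference is whole-animal RNA.

1. What might her chosen promoter label? It might label the pancreas, whose enzyme transcripts can lead such rankings.

2. Why is her microscopy insufficient? Digestive cells with autofluorescence or weak reporter activity can pass both gating and inspection.

3. How should she choose? She should set aside blocks of other organs' genes, search as deep as known Merkel cell markers lie, and confirm expression by in situ hybridization in intact larvae before cloning.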